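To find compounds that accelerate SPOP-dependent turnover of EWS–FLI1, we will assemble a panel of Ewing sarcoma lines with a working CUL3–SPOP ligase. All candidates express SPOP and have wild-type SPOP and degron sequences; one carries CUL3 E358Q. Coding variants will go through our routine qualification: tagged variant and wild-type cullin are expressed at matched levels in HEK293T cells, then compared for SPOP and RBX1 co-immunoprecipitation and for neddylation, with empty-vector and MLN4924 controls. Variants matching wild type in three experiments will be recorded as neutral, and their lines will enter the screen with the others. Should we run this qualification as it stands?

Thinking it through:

What must this qualification establish? The line needs a ligase that can degrade EWS–FLI1. The assays show that the cullin binds its partners and accepts NEDD8. Could a variant do all that and still fail? Yes. The scaffold must also position the ubiquitin-loaded enzyme against the substrate and cycle through its regulators.

Where does residue 358 sit? It lies in the cullin repeat stalk, beyond the N-terminal surface that binds SPOP and before the C-terminal region that holds RBX1 and NEDD8. So I would expect E358Q to pass whether or not it harms ubiquitin transfer. The change is chemically mild and may well be harmless, but these readouts can barely tell me.

Does the setup hide anything else? A tag can disturb a cullin, though both constructs share it. MLN4924 confirms that the shifted band is neddylated, but says nothing about substrate turnover. The host matters more. HEK293T cells supply their own wild-type CUL3, and SPOP forms oligomers that can recruit both versions. Simply adding a degradation readout there could therefore mask a defect.

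What would a wrong call cost? A line with a weak ligase would make real SPOP-dependent hits look inactive or inconsistent. Compounds that worked in it could be assigned the wrong mechanism.

I would not use the qualification as it stands to record E358Q as neutral. I am confident about the gap in the test, though unsure that this variant is defective. Add one functional check in the Ewing line itself: measure endogenous EWS–FLI1 half-life with and without SPOP depletion, beside a line with wild-type CUL3. Admit the line if depletion stabilizes the fusion comparably in both. Otherwise, screen without it.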